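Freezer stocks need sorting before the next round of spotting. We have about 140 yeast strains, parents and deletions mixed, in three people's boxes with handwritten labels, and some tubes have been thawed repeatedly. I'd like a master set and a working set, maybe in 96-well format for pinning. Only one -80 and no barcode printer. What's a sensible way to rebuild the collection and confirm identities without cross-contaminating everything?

I'd rebuild from single colonies, keeping masters in cryovials and working copies in plates. Make a spreadsheet first, with a number, genotype, source and position for each strain.

In batches of about 20, scrape frozen stocks onto YPD, using selection for plasmids. Check markers by replica plating, mating type where relevant, and each deletion by locus-specific PCR, since shared markers can't distinguish them. Check growth on glycerol to catch petites.

Freeze verified cultures in 15% glycerol, with numbers in freezer-proof pen on lid and side. Array two or three plates with parents on each and distinctive empty wells to reveal contamination and orientation. Make duplicates, and spin thawed plates before peeling the foil.

Keep the originals until everything passes, and store a backup in another lab's freezer.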